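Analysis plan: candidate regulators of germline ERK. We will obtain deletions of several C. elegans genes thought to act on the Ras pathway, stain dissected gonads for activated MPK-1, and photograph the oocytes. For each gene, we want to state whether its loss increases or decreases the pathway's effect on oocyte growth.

The primary endpoint will be oocyte size in double mutants with let-60(ga89ts) and with mpk-1(ga111ts), compared with the corresponding singles. Every genotype will be measured at 20 °C and following a 24-hour shift to 25 °C begun at mid-L4.

Fluorescence alone cannot assign direction. The rskn-1 deletion gains activated MPK-1 in the loop, but relieves the small oocytes of activated Ras only at 25 °C and enlarges weak mpk-1 oocytes only at 20 °C. RSKN-1 might combine negative feedback with a positive role downstream, or it might influence growth by a parallel route.

Staining will be a secondary endpoint, reported for early pachytene, midpachytene, loop and proximal oocytes. Genotypes will be prelabeled with distinct marker antibodies, pooled with wild type in dpMPK-1 antibody (1:400, overnight, 4 °C), and imaged on one slide at the wild-type exposure. Given the conflicting reports on lip-1, it will not serve as a directional control. Statements about kinase activity will require HTP-1 S325 phosphorylation data.

Genes with discordant endpoints will be classified for oocyte growth by their double mutants.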